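Had I seen only a one-hour test, I would call a reactive bone ceramic harmless to blood. But such materials keep changing the liquid around them, and some destroy many red cells within a day, possibly through released ions or rising pH.

My other reading concerns morpholinos, molecules that alter RNA splicing. In mature retinal organoids they can look feeble on a flat-culture timetable, then strengthen for weeks, perhaps because they penetrate slowly. The chemistry is unrelated, but in each case habit closes the observation while the effect is still growing.

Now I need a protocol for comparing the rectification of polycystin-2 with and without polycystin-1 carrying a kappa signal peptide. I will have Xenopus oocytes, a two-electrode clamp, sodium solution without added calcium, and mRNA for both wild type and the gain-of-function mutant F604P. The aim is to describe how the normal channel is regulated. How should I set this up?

I have an endpoint to choose, and my reflex of two or three days comes from quicker channels. A slow one would then look inert. The oocyte's flat trace would be my one-hour blood tube: wild type shows nothing at days 3–5 even with 90 ng, possibly because it gathers slowly at the surface.

I would then turn to F604P and get the answer backwards, which neither analogy could have told me. This partner reduces wild-type outward rectification and roughly doubles the current, whereas it increases the mutant's rectification and lowers its inward current.

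So I'll inject 90 ng of wild type, with and without the partner, prepare enough cells to survive a week, and record on day 7 beside equally old water-injected controls.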